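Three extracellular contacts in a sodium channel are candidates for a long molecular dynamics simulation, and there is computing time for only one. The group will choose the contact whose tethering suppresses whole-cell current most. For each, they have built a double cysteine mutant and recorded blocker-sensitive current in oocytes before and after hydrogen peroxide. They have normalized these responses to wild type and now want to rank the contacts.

The fraction of current remaining, R, is roughly a product: background W, each cysteine's own response A and B, and linking L. Dividing WABL by wild type leaves ABL. Peroxide can push A or B far below one, beyond rescue by DTT, so the wrong contact could win.

Single mutants supply WA and WB, giving L = R_double × R_wildtype / (R_single1 × R_single2). Competition for thiols makes this approximate, so also try 1 µM copper sulfate for about 40 seconds on fresh cells. It can link without inhibiting controls, though that rests on one pair. Check each site's controls, then rank 1 − L using the reagent that disturbs them least.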